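How long must you watch before deciding that nothing will happen? Enzymes that break bacterial walls are assayed by the clearing of a cloudy suspension. Some impaired variants idle for an hour before clearing it, so a run sized for the normal enzyme labels them inactive.

Brain slices from old rats set a similar trap. After cutting, they take longer than younger slices to become capable of weakening their synapses, and an early test finds a deficit that later fades. In each case, the quicker specimen has set the time allowed for the slower.

**Exercise**

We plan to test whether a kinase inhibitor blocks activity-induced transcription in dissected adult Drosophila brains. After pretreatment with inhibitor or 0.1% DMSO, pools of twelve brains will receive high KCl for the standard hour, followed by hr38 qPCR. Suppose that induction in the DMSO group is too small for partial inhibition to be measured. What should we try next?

**Solution**

The standard hour fits quick responses, namely those to optogenetic and thermogenetic firing, and may cut off a slower one. KCl-treated brains lag like the impaired enzyme and the old slice, although their delay has no known cause. At an hour, hr38 shifts by only about 1.3 cycles, leaving little to inhibit, and we might abandon a usable assay.

Move the KCl harvest to about 90 minutes. Use 85–90 mM KCl throughout the stimulation, subtract the added amount from the NaCl, and lyse promptly. Include freshly dissected brains and time-matched saline groups with and without inhibitor. Confirm that induction in DMSO comfortably exceeds replicate scatter, and then compare inhibitor with vehicle at that same 90-minute harvest.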